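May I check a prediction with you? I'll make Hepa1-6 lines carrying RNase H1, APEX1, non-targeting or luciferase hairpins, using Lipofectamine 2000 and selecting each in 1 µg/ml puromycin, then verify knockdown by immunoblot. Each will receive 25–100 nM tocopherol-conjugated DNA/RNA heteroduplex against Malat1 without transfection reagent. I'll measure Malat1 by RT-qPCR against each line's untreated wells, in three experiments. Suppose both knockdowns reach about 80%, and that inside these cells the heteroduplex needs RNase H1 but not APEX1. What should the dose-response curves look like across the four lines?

My first expectation is that the non-targeting, luciferase and APEX1 lines give overlapping curves, with Malat1 falling as the dose rises. The RNase H1 line should retain more Malat1, shifting its curve to the right. With about a fifth of the enzyme left, I'd expect weakened silencing that is still visible, particularly at 100 nM.

Could separate selection have changed uptake enough to confuse that? Normalising to untreated wells wouldn't correct for it. But all four lines share the same parent, transfection and puromycin treatment, and the Lipofectamine is long gone by dosing. Neither knockdown gives an obvious reason to impair tocopherol-mediated entry. To overturn the pattern, a substantial uptake difference would have to arise by chance in a particular line, and your two independently selected controls provide a gauge of that sort of drift. Nothing here suggests more than modest scatter.

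So the prediction holds: three similar dose-response curves, with clearly weaker silencing only in the RNase H1 knockdown.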